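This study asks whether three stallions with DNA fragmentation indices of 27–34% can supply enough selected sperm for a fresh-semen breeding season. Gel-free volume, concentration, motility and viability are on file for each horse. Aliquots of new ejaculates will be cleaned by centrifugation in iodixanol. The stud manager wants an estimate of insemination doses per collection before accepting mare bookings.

**Fraction to count.** Dose estimates will use only sperm that float on 30% iodixanol (1.163 g/ml) and sink through 20%. Dead and fragmented sperm also float on 40%, so counting a simple 20%/40% band would overstate the usable supply.

**Preparation.** We will dilute semen 1:1 with warm extender, then 1:1 with 60% stock. We will sandwich 2 ml of this 30% mixture between 2 ml of 40% below and 2 ml of 20% above. After 20 minutes at 1,000 × g and room temperature, we will discard the surface band and harvest the 20%/30% interface.

**Quality check.** Fragmentation, viability, motility and morphology in every band will be compared with the input. Damage should concentrate on the cushion.

**Calculation.** Recovery equals harvested volume times concentration, divided by sperm loaded. Projected doses equal total ejaculate sperm times recovery times the harvested progressively motile fraction, divided by progressively motile sperm required per dose.

**Interpretation.** Such stallions may yield only a fifth of their sperm, so we will also budget for low-dose deep intrauterine insemination. Projections remain provisional because whole-ejaculate processing and pregnancy rates are untested.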